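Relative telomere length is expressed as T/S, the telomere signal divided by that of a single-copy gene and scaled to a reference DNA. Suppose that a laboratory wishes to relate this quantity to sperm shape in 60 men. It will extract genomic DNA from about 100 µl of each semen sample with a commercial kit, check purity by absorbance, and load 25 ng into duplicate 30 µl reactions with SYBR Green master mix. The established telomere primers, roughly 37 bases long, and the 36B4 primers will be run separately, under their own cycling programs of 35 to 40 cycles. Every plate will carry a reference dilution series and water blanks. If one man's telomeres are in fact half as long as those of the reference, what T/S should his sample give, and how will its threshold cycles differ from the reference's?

The telomere signal is proportional to the number of telomeric repeats in the well, while the 36B4 signal counts genomes. Equal loads of 25 ng contain the same number of genomes, roughly 7,500 haploid copies, so this man's sample supplies as much 36B4 template as the reference but half as much telomere template.

SYBR Green reports any double-stranded DNA, so could primer dimers or stray DNA fill in the missing signal? They would have to amplify within a few cycles of the real product. The established telomere primers carry deliberate mismatches that suppress dimer amplification, and 25 ng provides so much telomeric template that it crosses threshold early, typically in the teens. Background appearing ten cycles later would contribute only about 0.1%, and the water blanks on each plate would expose anything substantial. The ordinary calculation therefore holds.

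With near doubling in each cycle, half the template needs one extra cycle to reach threshold. Defining ΔCt as the telomere Ct minus the 36B4 Ct, his ΔCt exceeds the reference's by 1, and T/S = 2^(−ΔΔCt) = 2^(−1). At 90% efficiency the delay would be about 1.08 cycles, which the dilution series converts to the same ratio.

**His sample should give a T/S of about 0.5, with a telomere threshold cycle about one cycle later than the reference's and an essentially unchanged 36B4 threshold cycle.**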